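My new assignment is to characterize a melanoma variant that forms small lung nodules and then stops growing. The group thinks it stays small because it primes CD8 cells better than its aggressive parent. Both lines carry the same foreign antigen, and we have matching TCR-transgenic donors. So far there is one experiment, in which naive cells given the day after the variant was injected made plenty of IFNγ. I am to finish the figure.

That experiment tells me little about the nodules, because they had not formed when the T cells went in. Debris from the inoculum probably stimulated the antigen-presenting cells, so I will relabel it as a positive control. Once established, a stable tumor can prime as poorly as an aggressive one, providing ample antigen while producing few cells capable of making IFNγ.

First, I need later transfers for both lines. I will use days 1, 7 and 14, aiming to catch the parent freshly injected, established before nodal spread, and after spread. Mice given no tumor go alongside, and time from transfer to collection stays fixed throughout.

Second, I must verify that the variant really stays out of nodes, and learn when the parent enters them. Nodes from each transfer and collection date will undergo qPCR for a melanoma transcript against a housekeeping gene. I will take the cutoff from unchallenged mice and calibrate with 1 to 1,000 added tumor cells, aiming to detect roughly ten in a million. Fluorescently labeled tumor will provide a second check.

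Third, each condition needs two sets of recipients. One is for the brief rise in CD69 at 24 hours. The other is collected five days after transfer for dye dilution and intracellular IFNγ after a five-hour peptide stimulation. Measuring IL-4, IL-5, IL-9, IL-10 and IL-17 will reveal any switch to other cytokines.

Finally, I will read the results together. Flat CD69 with little IFNγ points to unseen antigen. Activation and division without cytokines point to unfinished differentiation. If the variant does that while its nodes stay negative, the defect needs neither spread nor continued growth, and our explanation for its small size loses its support. The mechanism would remain open.

Other groups have not consistently seen this pattern, and it rests on one strong antigen, so my own day 7 comparison must decide what the figure says.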